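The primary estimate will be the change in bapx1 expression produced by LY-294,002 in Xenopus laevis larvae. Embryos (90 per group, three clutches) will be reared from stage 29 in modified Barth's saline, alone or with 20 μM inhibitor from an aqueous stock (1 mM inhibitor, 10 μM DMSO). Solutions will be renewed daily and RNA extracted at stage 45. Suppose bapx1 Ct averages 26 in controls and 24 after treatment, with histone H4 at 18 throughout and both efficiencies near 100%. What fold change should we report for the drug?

Your Ct values reflect how much amplifiable template enters each reaction. At near-perfect efficiency, two cycles earlier means four times as much bapx1 template, so the question is whether anything besides the inhibitor could produce that shift.

The controls lack DMSO, which at high enough concentrations can disturb development and gene expression. However, diluting the stock fiftyfold leaves 0.2 μM DMSO, about 0.0000014% by volume. That is roughly 70,000 times below the 0.1% routinely used with embryos, so it is not a credible cause. The accompanying 2% dilution of the saline is also trivial. If the inhibitor did nothing, both groups should read about 26.

The reference deserves a thought because histone H4 expression follows proliferation, which PI3K inhibition can reduce. To create this result, H4 would have to fall fourfold as a share of the RNA. With equal RNA input, its steady Ct of 18 argues against that, and the whole shift lies in bapx1.

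Finally, LY-294,002 free base dissolves poorly in water, so check which form you have and that the 1 mM stock is clear. Incomplete dissolution would lower the delivered dose, but it would not create a false increase or alter the measured ratio.

Report an approximately fourfold increase. The ΔCt is 8 in controls and 6 after treatment, giving a ΔΔCt of −2 and a fold change of 4. Describe it as bapx1 transcript abundance relative to H4 in stage 45 larvae exposed to a nominal 20 μM LY-294,002 from stage 29.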